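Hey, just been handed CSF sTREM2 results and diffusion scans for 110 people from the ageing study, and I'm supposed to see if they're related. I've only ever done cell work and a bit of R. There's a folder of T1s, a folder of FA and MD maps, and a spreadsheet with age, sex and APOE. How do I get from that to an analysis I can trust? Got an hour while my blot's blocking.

I'd reduce each scan to a few regional averages, then use ordinary regression in R. Spend this hour matching IDs, plotting sTREM2, and asking for assay plate, scanner, diagnosis and the dates of scans and lumbar punctures. Check that the maps were corrected for motion and eddy currents, and whether someone has already extracted regional values.

If not, allow a few days with FSL. Its TBSS guide takes you through aligning the FA maps and building a white matter skeleton, and tbss_non_FA does the same for MD. Inspect every image and registration, ideally with an imaging colleague, then extract averages using the JHU atlas. Get ventricular and intracranial volumes from the T1s with FreeSurfer.

Before looking at associations, write down one primary outcome, such as mean skeleton MD, and a few secondary tracts. Fit lm(MD ~ log(sTREM2) + age + sex + APOE4), coding APOE4 as carrier status and adding plate and scanner if they vary. Age matters most because both measures rise with it. Multiply MD by 1,000 for readable coefficients.

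Large ventricles may dilute sTREM2 and raise MD through CSF contamination, even on the skeleton, pushing the slope negative. Regress ventricular on intracranial volume, add the standardised residual to your model, and report both fits. If the association shrinks substantially, you can't separate it from ventricular enlargement, which also reflects real degeneration.

Check residuals and influential points, report confidence intervals, and apply FDR correction to the secondary tests. For a voxelwise search, use randomise with TFCE and 5,000 permutations. With 110 people you can reliably detect correlations of about 0.27, so weaker links could be missed.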